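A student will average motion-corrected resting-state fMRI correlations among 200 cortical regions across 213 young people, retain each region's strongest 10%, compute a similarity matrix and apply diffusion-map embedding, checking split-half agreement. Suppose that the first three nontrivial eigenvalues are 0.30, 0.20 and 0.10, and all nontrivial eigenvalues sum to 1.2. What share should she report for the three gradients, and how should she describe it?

We add the three eigenvalues to get 0.60 and divide by 1.2, which gives one half. The constant eigenvector is already excluded, as it should be.

What is that half of? The eigenvalues belong to a diffusion operator built from similarities between thresholded connectivity profiles. They describe that operator's spectrum, so they do not directly measure variance in the BOLD signal or the original correlations.

Could keeping only 10% have manufactured the gradients? We retain about 20 connections per region, and averaging 213 people makes those well estimated. To change the broad axes, the discarded connections would need to describe a quite different organisation, whereas they mostly add weaker versions of the same network structure. The exact share will move with the threshold and kernel, and split-half agreement does not test that, but this only means that we state our settings.

She should report 50%, made up of 25%, 16.7% and 8.3%. She can write that the first three gradients account for half of the summed nontrivial eigenvalues of the diffusion embedding of group-average connectivity, thresholded to each region's strongest 10%. If she uses the customary phrase "variance explained", she should define it that way.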